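Dear colleague,

Whenever the part you can see changes between observations, you risk reporting that the whole has changed. Surgeons imaging young minipigs learn this when they reopen a skull after some months. The bone has remodelled relative to the brain, and sites once near the opening's outer edge lie hidden. Perfectly good labelling looks lost, because the hole frames different cortex.

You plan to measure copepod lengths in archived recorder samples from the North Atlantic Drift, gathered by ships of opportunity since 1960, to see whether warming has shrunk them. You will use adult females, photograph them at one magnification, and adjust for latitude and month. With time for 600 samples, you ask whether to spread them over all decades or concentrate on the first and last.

Either allocation assumes that the archive frames the same sea throughout. The tow routes are your opening, and the province is the cortex beneath. Drift recorder locations cool over these decades while the province warms, even after your adjustments, probably because the routes move. The bias exceeds the signal, so you could find larger animals and wrongly conclude that warming enlarges them. More replicates would only sharpen the error.

The surgeon can widen the hole, but you cannot resample the past. Before requesting anything, fit month, latitude and year to gridded temperatures for the archive's cells and months, and for the whole province. Compare the year slopes. If they disagree, spread your 600 across decades within consistently towed cells, and repeat the comparison for that selection. Should it still disagree, claim a size trend for those locations only.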